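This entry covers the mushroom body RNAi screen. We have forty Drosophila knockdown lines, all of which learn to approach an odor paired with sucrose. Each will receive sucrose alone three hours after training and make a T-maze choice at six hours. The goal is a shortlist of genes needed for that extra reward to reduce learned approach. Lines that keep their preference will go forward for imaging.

1. Give the five-minute exposure in housing-type agar vials lined with dried sucrose paper. Sugar in maze tubes can leave normal memory intact, making every line look like a hit.
2. Add no odor, because even an unfamiliar one protects the memory.
3. Handle plain-paper vials alongside, so that each line has its own baseline.
4. Shortlist lines only when genetic controls lose performance and the knockdown loses significantly less. The vial requirement is unexplained and rests on limited evidence, so confirm the control drop in every batch.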